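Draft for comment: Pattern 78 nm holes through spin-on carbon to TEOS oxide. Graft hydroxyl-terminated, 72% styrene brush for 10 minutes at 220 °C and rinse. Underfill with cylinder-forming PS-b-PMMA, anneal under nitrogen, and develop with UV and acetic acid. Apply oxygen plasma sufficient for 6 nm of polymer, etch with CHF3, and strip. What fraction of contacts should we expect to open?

The draft treats a cavity made of two materials as though priming gave it one surface. When the bottom prefers a different component from the sides, a self-organizing film can stratify there, however perfect its top looks. Your 6 nm allowance assumes that no such strata exist, so I expect few contacts to open, if any.

With this grafting recipe, carbon becomes PS-wetting and TEOS stays PMMA-wetting, conceivably through lower brush coverage. The oxide takes a PMMA layer of its own and doesn't connect to the cylinder. The PS tethered to that layer plugs the hole, leaving roughly 40 to 50 nm of polymer at about this geometry. Please revise as follows.

1. Anneal lamellar PS-b-PMMA, 1.25 periods thick, on carbon and TEOS coupons with and without brush. Islands indicate PS wetting and holes PMMA wetting, with bare oxide as the reference.
2. Measure the residue in developed templates by cross-sectional TEM.
3. Set a directional oxygen etch from that thickness and the in-hole rate, adding overetch within what the mask allows.
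4. Etch with CHF3, strip, and count openings in the oxide.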